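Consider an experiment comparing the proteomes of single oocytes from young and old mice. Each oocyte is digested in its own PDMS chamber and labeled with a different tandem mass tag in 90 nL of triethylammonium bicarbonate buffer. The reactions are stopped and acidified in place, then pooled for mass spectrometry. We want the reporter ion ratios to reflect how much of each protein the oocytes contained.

A reporter signal depends on the peptide present, the fraction tagged, and the fraction recovered. Meaningful ratios therefore require that leftover tag be consumed before pooling and that chambers empty reliably.

Hydroxylamine, the conventional quencher, meets the first requirement but threatens the second. When formic acid follows it in PDMS, channels can darken and bubbles can dislodge liquid. We therefore need another scavenger. Tris supplies a primary amine and leaves chambers clear on acidification, even with bicarbonate present.

The amounts follow from mass balance. Adding volume x of stock concentration S to volume V gives target concentration C when Sx = C(V + x). Thus x = VC/(S − C).

For 200 mM Tris at pH 8 and a 50 mM target, x is 30 nL. Mixing can take around 20 minutes, so allow an hour with shaking. Bringing the resulting 120 nL to 5% formic acid then takes 120 nL of 10% stock. The total is about 2.7 times the starting volume.

The incompatibility itself is a qualitative observation with an unproven mechanism. Verify the substitution by photographing blank chambers before and after acidification.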